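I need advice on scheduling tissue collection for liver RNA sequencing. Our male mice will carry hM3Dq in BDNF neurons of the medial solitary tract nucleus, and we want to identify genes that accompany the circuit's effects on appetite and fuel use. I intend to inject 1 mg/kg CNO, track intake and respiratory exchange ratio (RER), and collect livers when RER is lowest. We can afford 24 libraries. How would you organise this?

An RER fall from activating these neurons comes with different physiology at different CNO doses. In males at 22 °C, 0.03 mg/kg reduces intake and RER with no detectable overall change in energy expenditure or body temperature. Towards 1 mg/kg, RER drops further, but expenditure and temperature drop too. Your schedule therefore risks filling the gene list with responses to general suppression. Settle the dose before spending any libraries.

1. Add temperature monitoring to a calorimetry pilot, and extract expenditure from the gas measurements. Keep housing and injection time the same as on collection day.

2. Inject saline and 0.03, 0.1, 0.3 and 1 mg/kg CNO intraperitoneally in separate sessions. Examine the first few hours particularly closely.

3. Put littermates lacking the receptor through the same series. Comparable suppression in them suggests an action of the drug itself, while suppression only with hM3Dq points to your neurons.

4. Pick a dose that lowers intake and RER while preserving both expenditure and temperature. Expect this to be 0.03 mg/kg, with the pilot confirming it for your expression level. Accept the shallower RER fall, because a response that survives without suppression does not depend on it.

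5. Set the collection time from the RER curve at that dose, and sample every group at the same time of day.

6. Allow for reduced eating, which itself lowers RER and changes liver transcription. Include saline-treated mice fed the amount the activated mice eat, on the same schedule.

7. If every effective dose causes suppression, describe the feeding, RER and transcript changes as occurring together with it.

Once the dose is fixed, allocate six libraries each to hM3Dq mice given CNO, freely fed hM3Dq mice given saline, pair-fed hM3Dq mice given saline, and receptor-negative littermates given CNO.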